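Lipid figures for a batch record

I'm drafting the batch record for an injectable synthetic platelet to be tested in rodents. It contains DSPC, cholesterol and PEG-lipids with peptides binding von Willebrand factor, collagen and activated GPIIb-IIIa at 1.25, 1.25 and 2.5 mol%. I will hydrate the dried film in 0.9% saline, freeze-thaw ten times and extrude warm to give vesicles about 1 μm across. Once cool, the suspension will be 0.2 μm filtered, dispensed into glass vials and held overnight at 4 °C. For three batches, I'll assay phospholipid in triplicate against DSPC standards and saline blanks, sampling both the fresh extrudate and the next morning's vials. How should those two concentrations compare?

The two concentrations will match only if the lipid passes through the filter, and these vesicles are about five times wider than its rated pores. Warm extrusion works because the bilayers can deform and reseal above DSPC's transition, near 55 °C. Once cooled, DSPC-cholesterol membranes are stiff, so ordinary filtration pressure will mostly pack them onto the filter and clog it. Smaller vesicles will pass, but they should carry little of the lipid in a preparation centred on 1 μm.

Adsorption to glass and overnight settling are minor by comparison. A vial wall holds roughly micrograms of lipid, and gentle inversion reverses settling.

The vials should therefore contain far less phospholipid than the fresh extrudate in all three batches, probably only a small fraction, with the exact recovery requiring measurement. A sample taken immediately after filtration would locate the loss. Dosing from the extrudate figure would substantially underdose the animals, using an unrepresentative population of small particles. The record should specify either extrusion to roughly 100 to 150 nm before filtration or, if micron size is essential, aseptic preparation from sterile components without the final filter. In either case, concentration and size should be assigned from the finished vials.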